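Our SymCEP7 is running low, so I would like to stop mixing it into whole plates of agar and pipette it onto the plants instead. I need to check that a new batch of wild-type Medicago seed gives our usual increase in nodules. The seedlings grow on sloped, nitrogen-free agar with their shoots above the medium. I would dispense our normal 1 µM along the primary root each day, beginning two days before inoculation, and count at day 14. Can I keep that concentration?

Yes, keep 1 µM. The concentration needs rethinking when SymCEP7 is moved to the shoot. There it bypasses the root endodermis, and 1 µM reduces and delays nodulation while 10 pM to 10 nM promotes it. Your drops go on the root, so the peptide meets the same barrier as it did from the agar. About 1 µM remains the appropriate dose, and economising with 10 nM would leave you with an ineffective root treatment.

1. Choose seedlings of similar size and allocate them at random to peptide or water, about 24 per treatment. Spread each treatment over several plates, and keep peptide and water on separate plates so that they cannot mix.

2. If you have seed left from the old batch, give it both treatments too. It will help you tell a seed problem from a handling problem.

3. Dispense the same volume along every root, including the young region near the tip. Leave the plates flat until the liquid has soaked in, and keep the shoots dry and clear of the agar.

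4. Begin a full 48 hours before inoculation, as you propose. The peptide takes about that long to appear in the root vasculature, and the susceptible zone responds only briefly once the bacteria arrive.

5. Inoculate all plates from one culture, and continue the same daily handling for both groups.

6. Count nodules at day 14, ideally without knowing the treatment. An earlier count will show whether the batches differ in speed.

7. Compare peptide with water within each seed batch, allowing for plants sharing a plate, and repeat on a separate occasion.

If the new seed behaves normally, expect more nodules with peptide than with water. Your usual single-dose comparison is enough to answer this question.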